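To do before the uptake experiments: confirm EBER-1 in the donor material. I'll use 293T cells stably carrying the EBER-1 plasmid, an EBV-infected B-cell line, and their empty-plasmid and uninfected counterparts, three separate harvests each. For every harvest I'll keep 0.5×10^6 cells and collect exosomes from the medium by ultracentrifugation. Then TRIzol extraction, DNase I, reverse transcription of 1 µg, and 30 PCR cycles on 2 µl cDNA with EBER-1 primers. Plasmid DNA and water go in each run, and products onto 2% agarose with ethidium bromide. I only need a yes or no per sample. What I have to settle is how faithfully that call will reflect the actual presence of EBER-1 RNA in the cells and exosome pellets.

Your positive lines differ from their counterparts in carrying EBER-1 DNA as well as its RNA. The gene has no intron, so leftover plasmid or viral DNA would give the same band as cDNA, and neither the negative lines nor water would expose it.

The amounts make a false call unlikely, though. If you use a tenth of the cDNA, each PCR represents roughly 5,000 to 10,000 cells. At tens of gene copies per cell, that is around 10^5 DNA copies before purification. If TRIzol and DNase each remove about 99%, only tens remain, generally too few for a clear ethidium band at 30 cycles. Meanwhile, infected cells typically contain a million or so EBER-1 transcripts each, and even a transfectant expressing a thousandfold less would supply millions per reaction. DNA would change the call only if the RNA were essentially absent and digestion had also failed. The margin is less certain in pellets, but they undergo the same two removal steps. A no-RT tube for each positive sample is a cheap way to document this.

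The plasmid control also differs from your samples by bypassing extraction and reverse transcription, so it cannot validate a negative. EBER-1 is structured, and exosome pellets may well yield less than 1 µg of RNA. Even so, a tenfold or hundredfold shortfall should leave such an abundant transcript detectable. Just use random or gene-specific priming, since EBER-1 lacks a poly(A) tail.

The yes or no calls should be faithful. Expect bands from the EBER-1 293T cells, the infected B cells and most likely both sets of pellets, with none from their counterparts or water. A positive pellet establishes that the RNA is in your donor preparation, which is what you need here, although it doesn't establish that it is inside the vesicles.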